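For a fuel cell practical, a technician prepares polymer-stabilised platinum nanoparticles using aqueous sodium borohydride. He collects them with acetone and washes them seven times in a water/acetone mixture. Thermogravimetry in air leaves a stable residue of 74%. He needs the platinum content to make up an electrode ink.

**Does the plateau establish 74% platinum?**

No, it sets a ceiling. Borohydride forms sodium borate, which can precipitate in acetone and stays behind when the polymer burns.

**Don't seven washes rule that out?**

They do not, because the salt can dissolve and come down again in each cycle. How much persists must be checked for each batch.

**What should he use for the ink calculation?**

He should digest weighed powder in hot aqua regia, measure platinum by plasma emission spectroscopy, and divide the platinum mass he wants by the measured fraction.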